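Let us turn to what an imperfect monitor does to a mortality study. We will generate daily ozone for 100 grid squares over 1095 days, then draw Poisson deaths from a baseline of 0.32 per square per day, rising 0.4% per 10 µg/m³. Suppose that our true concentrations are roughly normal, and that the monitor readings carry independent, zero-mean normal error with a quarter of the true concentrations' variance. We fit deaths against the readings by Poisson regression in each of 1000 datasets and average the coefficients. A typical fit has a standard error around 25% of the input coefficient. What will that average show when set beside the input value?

The average will be about 80% of the input, or a rise of roughly 0.32% per 10 µg/m³ instead of 0.4%. The monitor error widens the spread of readings without adding any association with deaths, so we multiply the slope by the true variance over the observed variance, 1/(1 + 0.25) = 0.8. With normal concentrations and errors, this carries over to our Poisson model. Could we be mistaking chance for bias with only 1000 datasets? The standard error of our average is 25%/√1000, about 0.8% of the input, so the 20% shortfall is some 25 standard errors. We should find an average between roughly 78% and 82% of the input, a clear bias towards zero.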